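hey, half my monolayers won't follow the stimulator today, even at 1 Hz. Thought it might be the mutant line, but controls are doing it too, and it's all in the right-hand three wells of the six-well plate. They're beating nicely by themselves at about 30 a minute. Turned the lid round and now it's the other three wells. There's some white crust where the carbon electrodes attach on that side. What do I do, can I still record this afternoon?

Yes, you can probably record this afternoon. The fault moves with the lid, so it's almost certainly a bad connection on that side, and the cells sound fine. The crust is most likely dried medium salts, possibly with corrosion underneath.

Put the plate back in the incubator under an ordinary sterile lid and unplug the stimulation lid. Wipe the crust off with swabs dampened in distilled water, which dissolves salt much better than ethanol does. Rinse the carbons, keeping the connector and any circuit board dry, and gently tighten any screws or clips. Finish with 70% ethanol and let everything dry completely in the hood. Avoid detergent, because porous carbon holds on to it.

With the lid still unplugged, use a multimeter to measure from the connector to each carbon, comparing with the good side. A much higher or flickering reading means a bad joint or broken wire that needs remaking. If the sides match, check for a salt bridge shorting the dry electrode pairs. If each side has its own cable or channel, swap those too. Then test on one well at 1 Hz with your usual pulse, raising the voltage until it captures. A threshold close to the good side's means it's fixed, and you can record at about 1.2 to 1.5 times threshold.

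If it still fails, borrow a lid, or record three wells with the good side and turn it round for the rest. Use the same pacing time for each, and rinse the electrodes between sets, especially if drugs are involved. Don't turn up the voltage to force the bad side, since that can damage cells in the working wells. Give any wells that had prolonged high voltage fresh warm medium and 30 minutes to recover.

Check recent recordings from that side for missed beats, as this may have been intermittent. Soaking the carbons in distilled water and drying the lid after each session should keep the crust away.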